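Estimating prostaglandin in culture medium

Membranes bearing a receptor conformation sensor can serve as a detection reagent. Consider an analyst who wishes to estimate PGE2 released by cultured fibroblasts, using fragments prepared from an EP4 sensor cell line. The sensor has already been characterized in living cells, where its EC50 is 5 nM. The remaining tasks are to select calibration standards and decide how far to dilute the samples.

Build the calibration around a membrane EC50 some 10 to 30 times the cellular figure, here 50 to 150 nM. Ligand affinity at prostanoid receptors often depends on the cell being intact. Neither a matched buffer nor the absence of signal amplification guards against its loss. Samples diluted to about 5 nM, apparently the ideal working point, might therefore produce less than a tenth of the full signal.

Prepare eight standards at approximately half-log intervals from 1.5 nM to 5 µM. This span covers an unchanged receptor and comes close to saturation after a thirtyfold loss. Examine the raw amplitude, establish the upper plateau, and only then normalize and fit. Choose sample dilutions that fall near the fitted membrane midpoint. Dilute samples that living cells could detect may lie below the useful range of fragments.

The multiplier is only a planning aid. It derives from one laboratory's HEK293-derived preparations, and experience elsewhere is inconsistent. Check it by running the standards on cells and fragments together, and calculate unknowns solely from the membrane calibration.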